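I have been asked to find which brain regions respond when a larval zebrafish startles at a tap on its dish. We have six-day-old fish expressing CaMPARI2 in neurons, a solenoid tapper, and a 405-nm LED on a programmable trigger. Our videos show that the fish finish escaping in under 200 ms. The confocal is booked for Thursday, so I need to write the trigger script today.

My instinct is to flash as soon as the fish stops, before calcium fades. But labeling is best when the light starts about 500-750 ms after the stimulus. Starting at 250 ms gives weaker, more variable maps, probably because calcium must build up and the indicator is slow to become convertible.

So the script will tap, wait 750 ms, and switch on the LED for 250 ms. It will repeat 100 times, 45 s apart. I will measure the irradiance, aiming for about 1.1 W/cm².

Controls get identical taps and light, with each pulse ending as the tap begins. Since larvae see the flash, I must confirm that both groups escape equally often.

After atlas registration, I will take each region's red/green ratio, R, and report log2(R / median control R) per fish.

Other labs report mixed results, so Thursday becomes a pilot of 250, 500, 750 and 1,000 ms onsets, with about ten fish each. I will keep whichever labels my preselected auditory and reticulospinal regions strongly and consistently.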